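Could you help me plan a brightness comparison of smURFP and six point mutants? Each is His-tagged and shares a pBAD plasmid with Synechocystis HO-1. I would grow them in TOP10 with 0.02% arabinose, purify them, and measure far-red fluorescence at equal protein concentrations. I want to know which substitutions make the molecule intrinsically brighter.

Your ranking could reflect biliverdin loading as much as brightness. Despite HO-1, that induction can leave smURFP about one-fifth loaded, whereas 0.002% arabinose can give roughly nine-tenths. Those estimates are preliminary, and mutants may respond differently, so compare yield and A642/A280 at both doses for each variant.

Where weaker induction helps, incubate that protein (40 µM) with 400 µM biliverdin in PBS with 10% fetal bovine serum, shaking for 24 hours at 37 °C, then repurify on nickel. Measure occupancy by intact-protein LC-MS, and rank the variants by fluorescence per loaded chain.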